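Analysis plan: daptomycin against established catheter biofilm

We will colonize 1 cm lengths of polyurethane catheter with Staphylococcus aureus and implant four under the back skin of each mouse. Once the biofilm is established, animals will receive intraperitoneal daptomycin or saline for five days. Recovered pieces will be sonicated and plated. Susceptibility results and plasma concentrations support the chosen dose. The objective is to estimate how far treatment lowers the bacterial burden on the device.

The natural first choice is to implant whole tubes and compare counts. However, no blood flows through a tube under the skin, and tissue and immune cells plug it. Bacteria inside may escape the drug yet still be recovered by sonication, making an active treatment look ineffective.

We will therefore split every piece lengthwise before inoculation and implant it with the opened lumen facing down against the tissue. Both arms will be handled identically, with a check for flipped or overlapping pieces before closure. Dosing will begin when untreated counts plateau, and an extra group will be sampled then to distinguish killing from growth suppression.

Orientation and plugging will be recorded at removal. Each mouse will contribute one value, its mean log10 CFU per piece. The log reduction will be the saline group mean minus the daptomycin group mean.

Evidence on how much splitting helps is limited, so a pilot will compare whole and split pieces under both treatments. Conclusions will apply to biofilm exposed to tissue and will not establish clearance of closed devices.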